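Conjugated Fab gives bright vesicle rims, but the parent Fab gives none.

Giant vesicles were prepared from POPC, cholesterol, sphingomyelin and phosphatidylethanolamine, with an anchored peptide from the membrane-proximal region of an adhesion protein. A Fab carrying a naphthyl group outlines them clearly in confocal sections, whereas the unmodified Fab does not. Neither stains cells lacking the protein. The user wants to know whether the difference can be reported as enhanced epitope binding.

Remake the vesicles with about 3 mol% DSPE-PEG2000, and verify that peptide-free ones stay dark before reporting any enhancement. Cholesterol and phosphatidylethanolamine both have small headgroups and promote direct binding of aromatic conjugates to lipid. Cells probably escape this through their carbohydrate coat, for which PEG substitutes.

To set the amount, omit peptide and vary PEG-lipid between 0 and 5 mol%, scaling the other lipids down proportionally. Apply each Fab at its assay concentration. Score 20 or more vesicles per sample as equatorial membrane intensity over background, where 1 means nothing detectable. Use the least PEG that lowers the conjugate to the parent's value. The suggested percentage has narrow support, so repeat this for every lipid recipe.

With that coat in place, compare intact epitope, an alanine-substituted epitope and no peptide. Accept the signal only if it requires the intact sequence.

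The parent may remain dark because thick, stiff membranes probably hinder access to the epitope. Test it on epitope-bearing PEGylated POPC before concluding that reconstitution failed.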